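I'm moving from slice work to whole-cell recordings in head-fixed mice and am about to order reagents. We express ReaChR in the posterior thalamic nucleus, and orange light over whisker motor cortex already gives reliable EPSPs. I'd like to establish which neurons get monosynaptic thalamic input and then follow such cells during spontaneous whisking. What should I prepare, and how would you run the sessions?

Prepare 1 mM tetrodotoxin (TTX) for surface application, and leave your 4-aminopyridine on the shelf. Unlike in slices, brightly driven direct EPSPs survive TTX in vivo, so there is nothing for that convulsant to rescue. Your familiar 1 µM TTX might leave deeper relays active.

In each calibration session, measure onsets with single and repeated 2 ms flashes at about 20 mW across 400 µm. Add TTX, verify that current steps no longer elicit spikes, and flash again. Persistence marks monosynaptic input, while disappearance means none was detected. Validate some survivors by blocking them with topical 20 mM NBQX plus 30 mM AP5, and rule out local ReaChR-positive cell bodies histologically.

About 15 cells should let you draw a cutoff between the groups' drug-free latencies, probably around 5 ms. Use it for whisking sessions at the same light settings, unless the groups overlap considerably, in which case you still need TTX.

The evidence is limited and weak inputs may be missed. Test a known direct pathway, and reconsider 4-aminopyridine only if it fails despite good illumination and expression.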